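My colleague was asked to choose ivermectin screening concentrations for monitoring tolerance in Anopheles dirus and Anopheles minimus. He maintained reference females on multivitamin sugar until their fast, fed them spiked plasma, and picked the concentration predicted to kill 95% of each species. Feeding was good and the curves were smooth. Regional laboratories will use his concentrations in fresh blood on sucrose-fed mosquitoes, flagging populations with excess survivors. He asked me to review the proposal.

These thresholds need to be measured again in the meal the regional laboratories will use. Ivermectin is more lethal to An. minimus in plasma than in whole blood, so his concentration could leave extra survivors and trigger false alarms. For An. dirus the relationship reverses, making his concentration too strong and liable to conceal emerging tolerance. Good feeding and smooth curves rule out neither error, and a common multiplier would worsen one of them.

His rearing compounds the An. dirus problem, since sustained vitamins can increase its LC50 by well over half.

I recommend restricting the supplement, 5% multivitamin syrup with 5% sucrose, to the 48 hours following emergence and using 10% sucrose thereafter. He should feed a concentration series in fresh whole blood, score engorged females for ten days, and derive each threshold from that species' new curve.

Early withdrawal appears to retain a survival benefit while removing most of the LC50 shift, though this may vary with colony and syrup. He should confirm it with a parallel sucrose-only group, then specify one diet for every laboratory.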